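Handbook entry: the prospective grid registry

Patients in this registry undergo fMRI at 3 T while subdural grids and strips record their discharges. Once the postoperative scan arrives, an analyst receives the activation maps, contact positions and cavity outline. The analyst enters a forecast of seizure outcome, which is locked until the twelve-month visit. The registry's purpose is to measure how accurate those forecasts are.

A hasty forecast would mark every spared maximum as a failure, mislabelling many patients who go on to do well. Grid contacts attenuate nearby signal, so the real focus may appear as a lesser cluster.

1. Threshold positive responses at z > 3.1 and cluster P < 0.01. Require 0.0813·z1 + 0.6135·(z1 − z2) > 1 for the two highest cluster peaks, because unscreened maps predict poorly.
2. Forecast poor outcome only if the cavity misses all significant clusters, since any could be the focus.
3. Enter "indeterminate" if only a lesser cluster was removed, or if the main cluster was cut but its peak remains within 2 cm. Forcing a forecast here weakens the warning in step 2.
4. Enter "concordant" if the main peak was removed, remembering that perhaps half still do badly.
5. Recheck other thresholds and each patient's other maps, because extents shift and second foci occur.
6. Compare only the groups from steps 2 and 4 on Engel I–II versus III–IV, using Fisher's exact test. Tabulate indeterminate outcomes to check this rule locally, because the evidence is scant and laboratories' findings conflict.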